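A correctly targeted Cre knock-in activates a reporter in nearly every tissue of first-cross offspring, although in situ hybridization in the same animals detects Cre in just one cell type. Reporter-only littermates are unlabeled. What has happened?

Most likely, the targeted gene is briefly expressed in the early embryo, and Cre has faithfully followed it. Recombination is permanent, so a pulse before gastrulation labels nearly the whole animal. The reporter records that history, whereas the in situ shows only current expression.

The unlabeled littermates exclude a leaky reporter and argue against Cre deposited in the egg, which would also label offspring that did not inherit Cre. Recombination in a parent's germline does not fit either, because the alleles first met in these offspring.

There are two less likely explanations:

- Cre may be expressed widely at levels below in situ detection, which can be enough for a sensitive reporter such as Ai14. A retained selection cassette can cause this misexpression, so check by PCR and remove it if present, using a Flp deleter if it is FRT-flanked.
- Cre may have marked a lineage found in every organ, such as endothelium or macrophages. If you scored whole organs, stain sections for CD31 and CD45. Labeling of this kind usually calls for an inducible or different driver.

The quickest test is to mate Cre males to reporter females and examine embryos at about E8.5 to E9.5. Widespread labeling by then points to an early pulse, while scattered cells that accumulate with age suggest ongoing weak expression. While you wait for plugs, look up the gene in embryo transcriptomes, stage by stage from the oocyte through implantation to gastrulation. A negative blastocyst does not clear the locus, because a pulse can be over by then or begin only at implantation.

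If early expression is confirmed, further breeding is unlikely to help, and you need control over timing. I would use CreERT2 at the same locus, starting with tamoxifen at 75 mg/kg daily for five days in adults, alongside oil-only controls. You can also keep the present line for labeling by delivering a Cre-dependent AAV to adults, since the virus encounters only current Cre activity.

Avoid using this line for a cell-specific knockout without measuring deletion in other tissues, because you may get a nearly whole-body null.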